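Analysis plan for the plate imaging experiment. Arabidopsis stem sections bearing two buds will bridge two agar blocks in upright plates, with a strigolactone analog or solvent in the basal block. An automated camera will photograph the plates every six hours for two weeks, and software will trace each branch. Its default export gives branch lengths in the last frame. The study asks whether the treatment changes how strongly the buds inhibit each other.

Lengths will be exported from all frames. The last frame cannot distinguish branches that elongated together from a suppressed bud that caught up after its rival stopped.

Sections will qualify when either bud exceeds approximately 2.5 mm/day, calculated over 24 hours and checked against the plate growth curves. The qualifying percentage will be reported.

The primary outcome will be the frequency of three shapes in time-ordered plots of apical against basal branch length. Diagonal traces will indicate concurrent growth and suggest weak competition. Axis-bound traces will indicate dominance. Traces turning abruptly from an axis toward the diagonal will indicate successive growth, and time curves will establish whether the second start coincided with the leader slowing.

The relative growth index (longer length / summed lengths) will be interpreted at the endpoint only where handover is absent. Otherwise its full time course will be shown, with pre-arrest comparisons labeled unvalidated. How often handover occurs under this treatment is unknown.

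Lag and peak elongation rate will be analyzed separately, and single-bud sections will test for delay or arrest without competition.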